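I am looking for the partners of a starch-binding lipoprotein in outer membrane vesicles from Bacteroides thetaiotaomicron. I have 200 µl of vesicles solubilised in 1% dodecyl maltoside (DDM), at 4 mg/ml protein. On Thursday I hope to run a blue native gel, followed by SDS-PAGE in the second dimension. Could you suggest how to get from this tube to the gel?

Most people would spin, add Coomassie and load. However, vesicle extracts can still smear enough to hide partners, possibly because solubilised lipid stays in the supernatant.

After clarifying, save a little extract and wash the rest, keeping it cold. Dilute it tenfold in native sample buffer containing 0.5% DDM, then return it to its starting volume on a 100 kDa regenerated cellulose ultrafilter, trying 3,000 × g first. Remeasure protein and add dye just before loading. Evidence for washing is limited, so run equal protein from the saved portion and compare spot sharpness.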